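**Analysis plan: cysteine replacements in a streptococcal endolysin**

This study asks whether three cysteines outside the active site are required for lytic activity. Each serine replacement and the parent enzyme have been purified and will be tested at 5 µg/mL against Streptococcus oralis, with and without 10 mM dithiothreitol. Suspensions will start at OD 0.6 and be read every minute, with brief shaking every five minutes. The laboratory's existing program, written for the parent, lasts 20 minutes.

The customary analysis would keep that program and compare opening slopes. We will not use it, because a mutant may lag beyond an hour yet go on to kill comparably to the parent, making a dispensable cysteine appear essential.

Acquisition will instead last at least three hours. Since that threshold has limited support, any run still changing will be extended.

Traces will be corrected against matching enzyme-free wells, checked against the raw readings, and fitted to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 denote initial and final plateaus, t0 the midpoint and τ the width. The two primary outcomes, each reported beside the parent's, will be lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ).

Incomplete curves will contribute no fitted estimates. Declines beginning immediately will receive a directly measured steepest slope and an unresolved lag. Unchanged traces will be recorded as showing no lysis at this dose and duration. Colony counts at one and three hours, against time-matched controls, will separate postponed killing from lost activity.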